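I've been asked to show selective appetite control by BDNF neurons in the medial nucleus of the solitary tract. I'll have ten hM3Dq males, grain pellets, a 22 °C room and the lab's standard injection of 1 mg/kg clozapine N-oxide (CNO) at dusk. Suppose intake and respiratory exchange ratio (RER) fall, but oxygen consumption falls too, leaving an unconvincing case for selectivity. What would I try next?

I'd be judging the circuit from a single level of drive. A system pushed hard may do something quite different from what it does when nudged, and a broad response can bury a narrow one. Failure to see selectivity at one setting therefore says little about gentler settings.

My setting is the CNO dose, and the broad response would be a metabolic slowdown that itself reduces eating and favours fat. It would inflate both reductions, yet might also persuade me to abandon a real feeding effect. Tighter targeting wouldn't cure it, since the intended neurons can produce it.

So I'd lower the dose. At 1 mg/kg, these cells probably send mice towards torpor, while around 0.03 mg/kg can lower intake and RER with no detectable cooling or loss of expenditure. After three days of acclimation and three of baseline, I'll compare vehicle, 0.03, 0.1, 0.3 and 1 mg/kg, recording hourly expenditure and temperature at 0, 2 and 24 hours. My appetite claim will use the lowest effective dose that spares both. If none does, I'll report the effects together.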